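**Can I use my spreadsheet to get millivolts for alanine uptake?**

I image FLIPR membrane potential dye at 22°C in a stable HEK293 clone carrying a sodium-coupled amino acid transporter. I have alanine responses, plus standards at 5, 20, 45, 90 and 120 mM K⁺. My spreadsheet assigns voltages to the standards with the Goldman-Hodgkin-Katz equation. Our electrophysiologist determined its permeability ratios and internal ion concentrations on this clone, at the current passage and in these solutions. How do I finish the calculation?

Yes, use the spreadsheet. People get into trouble with that equation when they copy permeabilities from other cells. If the Na⁺ and Cl⁻ terms are too large, the standards seem closer in voltage than they really are, and every response comes out too small. Your inputs were determined on your own clone under your assay conditions, so that concern does not apply.

First, get the voltage for each standard:

V = 25.4 mV × ln[(Ko + a × Nao + b × Cli)/(Ki + a × Nai + b × Clo)]

Here a is your PNa/PK, b is your PCl/PK, and the suffixes o and i mean outside and inside. Internal chloride goes on top because the ion is negative. Enter each buffer's actual composition, including the fall in Na⁺ as K⁺ replaces it. Then subtract the voltage at 5 mM from each value to get ΔV.

Next, turn to the images. Take off the background, call the signal in 5 mM K⁺ F0, and read F once each standard has levelled off, usually after half a minute. Dye and quencher concentrations should match across the buffers, as usual.

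Now regress ln(F/F0) on ΔV and see that the points follow a line. Its slope, m, is your sensitivity per millivolt. Fit it again for each preparation using that day's standards.

Finally, divide each alanine plateau by the baseline just before it, take the natural logarithm, and divide by m. That is the depolarisation in millivolts. If you have already exported fractional changes, the same calculation is ln(1 + ΔF/F0)/m.

When you write it up, present the numbers as shifts from baseline, since the fluorescence does not supply absolute potentials. List the permeability ratios and explain how your colleague obtained them, so readers can see where the voltage axis came from.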